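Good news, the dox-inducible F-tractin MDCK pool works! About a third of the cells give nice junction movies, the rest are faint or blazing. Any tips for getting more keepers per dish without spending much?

I'd sort the pool for the middle of the expression range, which usually costs about an hour of facility time. The spread probably reflects differences in copy number and integration site, so changing dox alone tends to shift the brightness without making it much more even.

Induce as usual for 24 hours and bring uninduced cells as your negative control. Collect a narrow band, roughly the middle 20 to 30% of positives, aiming for at least 100,000 cells. If you aren't sure where your keepers fall, collect two or three adjacent bands and compare them on the microscope. Expand without dox and freeze several vials early, because pools drift with passage.

Meanwhile, try 10, 30, 100, 300 and 1,000 ng/ml dox in a chambered coverslip, and count usable cells at identical imaging settings. Favour the dimmest cells that give good movies, since high F-tractin levels can alter actin organisation. Keep induction time and plating density constant, and replace the dox every two days if your monolayers need longer to mature.

If you have no sorter, limiting dilution is nearly free but takes about a month. Seed two 96-well plates at 0.5 cells per well, screen a dozen or so clones with dox, and keep two or three with normal junctions, as MDCK clones differ even without a transgene. This is also the better route if you need whole fields of evenly labelled cells.

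A third is already a workable yield, though, and you can get more from your current dishes by taking a quick, low-power tile scan and saving positions within the intensity range of your best movies. Include good cells with faint neighbours, because they let you see which side of the junction the actin belongs to.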